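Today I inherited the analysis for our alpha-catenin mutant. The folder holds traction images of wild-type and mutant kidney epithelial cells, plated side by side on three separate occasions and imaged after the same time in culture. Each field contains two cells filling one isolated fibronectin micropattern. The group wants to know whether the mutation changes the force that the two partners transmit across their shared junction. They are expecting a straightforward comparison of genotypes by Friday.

Each pattern holds exactly two cells, and the question is about the junction between them. That settles the design for me. An adhesion mutant in a spreading sheet would make me ask for both 80% coverage and full closure, since wild-type traction might fall as the gaps disappear while the mutant's holds steady. Their ranking could then depend on when we looked. These pairs have a fixed area and one neighbor each, so they never go through that transition. The planned comparison stands.

I'll reconstruct both genotypes with the same settings, outline each cell, and integrate the traction vectors over its footprint. Because an isolated pair is in mechanical balance, the unbalanced traction under one cell gives the magnitude of the junctional force. The two partners should yield nearly equal and opposite vectors, which gives me an error check.

Then I'll average force magnitudes by gel and by plating, and estimate the mutant-to-wild-type ratio with a confidence interval across platings. My summary will state that it describes junctional force in cell pairs.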